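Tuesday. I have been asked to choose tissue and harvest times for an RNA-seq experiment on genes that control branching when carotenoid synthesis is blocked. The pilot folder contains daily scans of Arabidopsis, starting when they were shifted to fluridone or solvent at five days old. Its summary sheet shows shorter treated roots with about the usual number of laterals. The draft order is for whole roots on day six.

Before buying libraries, I need to know which tissue is doing what. That unchanged total could conceal extra laterals on the root present at the shift and a shortage on everything grown since. Grinding the two together would blend opposite responses.

I will copy each day-zero tip position onto the later scans, then record emerged laterals and length on either side. The deciding comparison is each segment against its solvent counterpart at days three to four. If the older segment carries more laterals outright, I have an induction to explain, whatever happened to root length. Sampling only fresh growth would lose it.

Day six also worries me. Auxin-responsive transcription can rise within hours, and root auxin is high during the first day, whereas late samples reflect prolonged carotenoid deficiency. I will propose older root at 4 and 24 hours, then both segments separately at day three, all with matched controls and no shoots. Those times may differ on our plates, so a quick qPCR series for an auxin-responsive gene comes first.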